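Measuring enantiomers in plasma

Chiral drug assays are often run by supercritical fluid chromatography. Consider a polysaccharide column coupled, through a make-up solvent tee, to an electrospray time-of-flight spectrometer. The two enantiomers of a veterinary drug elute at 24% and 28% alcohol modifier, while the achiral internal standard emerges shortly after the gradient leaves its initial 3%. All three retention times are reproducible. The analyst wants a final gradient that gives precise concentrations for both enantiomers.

Begin the gradient near 20%, a few points below the level that elutes the first enantiomer. A low start retains the standard but delivers it in CO2-rich effluent, where the spray may pulse despite make-up solvent. Its area then fluctuates, however constant its retention, and both concentrations inherit the error. Because evidence for this remedy is slight and interfaces differ, compare area and ratio precision over about six injections at each start. Confirm that the enantiomers remain resolved, and choose a later-eluting standard if the present one joins the solvent front.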